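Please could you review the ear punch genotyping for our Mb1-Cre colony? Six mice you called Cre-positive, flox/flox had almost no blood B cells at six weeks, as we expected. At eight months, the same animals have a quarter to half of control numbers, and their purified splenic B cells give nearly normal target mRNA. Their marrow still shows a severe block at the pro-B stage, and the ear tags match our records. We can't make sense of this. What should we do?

The genotype calls are very likely right, given the early B cell loss and persistent pro-B block. The best explanation is that rare cells escaped deletion and gradually filled the periphery. Mb1-Cre is efficient, but any precursor retaining a functional allele has an enormous advantage, and mature B cells are long-lived and expand when there's little competition. Ear punches show the inherited genotype, so they can't reveal this.

To confirm it, sort splenic CD19-positive cells to high purity and test their DNA for the floxed and deleted alleles, ideally with qPCR for the floxed exon. Include Cre-negative flox/flox B cells and pro-B cells from the affected mice. Escapees will retain one or both floxed copies, while the pro-B cells should be largely deleted. Repeat the Cre PCR on the same DNA to check the original calls.

If the splenic cells prove fully deleted, check that your mRNA assay targets the floxed exon, since a shortened transcript can otherwise read as normal. Check the original preparation's purity too, then look for protein.

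For future experiments, use mice at six to eight weeks and verify deletion in the population you analyze. Don't treat these older B cells as knockouts. To study the gene in mature B cells, use CD23-Cre or a tamoxifen-inducible Cre to bypass the early block.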